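An assay that watches a consequence of activity can miss the activity itself. Drugs against the parasite Theileria are often judged by whether infected blood cells stop growing. Some reduce the parasites while growth continues, possibly because the survivors suffice to drive it.

Similarly, faecal culture detects gut bacteria only if enough are shed. For unknown reasons, mice can test negative for weeks while still carrying them. The biology differs, but each test needs one further step.

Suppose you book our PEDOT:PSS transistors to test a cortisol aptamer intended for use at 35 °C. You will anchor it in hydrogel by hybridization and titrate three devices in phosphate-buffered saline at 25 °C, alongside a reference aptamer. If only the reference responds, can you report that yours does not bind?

Our instrument also observes its event indirectly, so real positives can go unrecorded. Where those assays need growth arrest or shedding, a transistor sensing a neutral molecule probably needs the DNA to change shape. The reference shows only that the equipment works, and you could be discarding a good binder.

On this platform, one aptamer can lower the output when cool, bind silently at intermediate temperatures and raise the output when warm. Report only "no response at 25 °C". Then titrate at several temperatures from 18 to 37 °C, in triplicate with a nonbinding strand, and test binding by titration calorimetry if silence persists. If a response appears, establish its sign and calibration at 35 °C before measuring samples.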